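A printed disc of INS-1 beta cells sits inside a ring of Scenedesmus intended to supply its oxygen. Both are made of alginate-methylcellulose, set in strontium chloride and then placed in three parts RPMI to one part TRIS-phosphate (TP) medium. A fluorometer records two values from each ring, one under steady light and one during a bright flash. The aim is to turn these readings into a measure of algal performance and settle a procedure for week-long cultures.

Light absorbed by photosystem II drives photochemistry, becomes heat or returns as fluorescence. Call the effective rate constants p, h and f. Steady fluorescence, F, is proportional to f/(p + h + f). A saturating flash temporarily closes the photochemical route, making Fm′ proportional to f/(h + f). Therefore:

Y(II) = (Fm′ − F)/Fm′ = p/(p + h + f).

Pigment alone cannot sustain p, so a green ring can have no yield. Scenedesmus transferred directly from strontium into an RPMI blend can die over several days, taking p toward zero even though the ingredients seem compatible. Later readings thus depend on the first minutes after gelation.

The procedure must protect those minutes. Crosslink for ten minutes in 70 mM SrCl₂, drain, immediately submerge in TP for five minutes, and only then add the blend. A brief rinse preserves little activity.

This protection cannot itself be derived, because its mechanism is unknown and the evidence covers one strain. Verify it by following soaked, unsoaked and TP-only rings on days one, four and seven.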